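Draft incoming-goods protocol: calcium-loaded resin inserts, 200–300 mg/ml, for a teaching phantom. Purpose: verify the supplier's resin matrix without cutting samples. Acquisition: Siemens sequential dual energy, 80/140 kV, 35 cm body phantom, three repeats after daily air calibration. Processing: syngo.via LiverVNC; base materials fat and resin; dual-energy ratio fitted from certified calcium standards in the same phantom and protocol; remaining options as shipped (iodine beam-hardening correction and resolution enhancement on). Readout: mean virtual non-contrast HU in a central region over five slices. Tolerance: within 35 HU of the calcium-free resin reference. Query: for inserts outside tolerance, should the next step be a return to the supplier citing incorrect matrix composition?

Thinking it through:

A return would rest on the virtual non-contrast value representing the resin alone, which requires the software to subtract the calcium accurately at 200 to 300 mg/ml.

Motion between sequential scans is negligible in a stationary phantom. Air calibration, repeats and slice averaging should control drift and noise, while resolution enhancement should matter little in the centre of a uniform insert. Fitting the ratio from calcium standards in the same phantom deals with the obvious problem of using an iodine slope.

That fit does not remove every iodine assumption, however. The iodine beam-hardening correction remains on, so strongly attenuating calcium may be adjusted as though it were iodine. The two have different energy dependence, and a ratio fitted from the ordinary 80 and 140 kV images need not describe the values after that adjustment. Any mismatch would probably grow with calcium concentration.

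The decomposition then magnifies it. For an illustrative calcium ratio of 1.5, the virtual non-contrast value behaves approximately as three times the high-energy value minus twice the low-energy value. An error of only 12 to 18 HU in one channel could consume the whole tolerance, and these inserts measure many hundreds of HU. The calcium-free reference would barely trigger the correction, so it would look right, and all three repeats would reproduce the same bias. The standards are currently used only to fit a slope, with no check of their final processed values.

An out-of-tolerance result should therefore not go straight back to the supplier. Processing bias is a plausible cause, though its magnitude here is uncertain. First, reprocess the existing data with the iodine beam-hardening correction off and the ratio fitted consistently. Second, pass certified standards spanning 200 to 300 mg/ml through that same pipeline and confirm that they recover their known matrix value. A composition complaint becomes defensible if the standards pass and the inserts still fail.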